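Imagine you want to move floating droplets by switching a surfactant on and off. You feed concentrated base and acid into opposite sides of a shallow well, and two vortices appear. Surface tension, surely? But leave out an ingredient of the surfactant and they still form, possibly because the feeds differ in density.

Now take a gene editor meant to write a stop signal. Protein falls, compared with an editor sent nowhere. Yet a version that only nicks the gene can lower protein too, by an unknown route. In both cases, delivering the agent does something, and the agent's special talent gets the applause.

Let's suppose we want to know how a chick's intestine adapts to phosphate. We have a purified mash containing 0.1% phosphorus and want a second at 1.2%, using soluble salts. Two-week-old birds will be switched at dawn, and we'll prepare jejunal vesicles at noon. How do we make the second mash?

Ask what else arrives with so large a dose, because anything our controls lack will be counted as the nutrient's doing. Phosphate is our surfactant, and the salt is our feed. Choose a dihydrogen salt and you also deliver acid, which giving the controls sodium chloride won't imitate.

Which way would that push us? Analogy can't say. We happen to know that rat intestinal uptake can rise on acidic high-phosphate food, and that pH-matched food hasn't reproduced this. Laboratories differ, and acid hasn't been proved the cause, so in birds we only suspect a false stimulation.

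So blend the salts, beginning with 41.3 grams of K2HPO4 and 17.7 of NaH2PO4 per kilogram. Slurry each mash identically and adjust both to pH 7.2. Balance sodium and potassium, and check blood bicarbonate. Then test the suspicion with a third, dihydrogen-only mash. If uptake rises only there, report an effect of that formulation.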